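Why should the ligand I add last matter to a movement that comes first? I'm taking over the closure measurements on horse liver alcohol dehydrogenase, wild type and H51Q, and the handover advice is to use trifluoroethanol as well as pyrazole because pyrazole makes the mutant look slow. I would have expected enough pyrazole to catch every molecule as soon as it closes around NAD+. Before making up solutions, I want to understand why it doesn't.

My expectation assumes that capture is finished once the ligand arrives. More pyrazole speeds arrival, but it cannot hurry a first-order step afterward. In H51Q, a ligand-specific step in forming the ternary complex is slow, leaving pyrazole's limiting rate about 30-fold below trifluoroethanol's. That step may be deprotonation that the broken relay no longer assists, although adduct formation or isomerization after binding is also possible.

The comparison works whichever it is, because constants for a step before trap binding cannot depend on the trap. Pyrazole alone would leave me stuck, since its curves fit equally well with the slow step on either side of binding. Here is what I need to do.

1. I'll run both proteins by stopped flow under nitrogen at 25 °C, in 33 mM sodium sulfate with 0.25 mM EDTA, matching the pH near 8.
2. I'll cross 2–20 mM pyrazole with 0.047–1.8 mM NAD+, using about 11 µM sites and watching 293 nm.
3. I'll cross 4–30 mM trifluoroethanol with an NAD+ series at 2 µM sites, with excitation at 290–295 nm and emission at 320–340 nm.
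4. I'll fit the traces to an exponential plus a line. With A for NAD+ and B for trap, pyrazole takes the sequential equation, k_obs = k_lim[A][B]/(K_ia·K_b + K_b[A] + K_a[B] + [A][B]). Trifluoroethanol takes the ping-pong form, which omits K_ia·K_b.
5. I'll fit both step orders globally and throw out models that need very different constants for a step preceding the two traps. Wild-type pyrazole data can stay in, because that enzyme fits one mechanism across traps despite different limiting rates.

A scheme without closure before trapping also fits, so my closure constant will be reported as model-dependent. I'll list the mutant's slow pyrazole rate as a ligand-specific step and take its closure estimate from the global fit of the trifluoroethanol fluorescence.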